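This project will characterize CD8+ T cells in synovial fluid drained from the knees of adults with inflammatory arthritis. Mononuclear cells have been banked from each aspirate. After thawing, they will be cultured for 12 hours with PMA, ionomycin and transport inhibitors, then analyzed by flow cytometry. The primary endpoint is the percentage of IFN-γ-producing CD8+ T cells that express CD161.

Anti-CD161 will be added after fixation and permeabilization, in the same mix as anti-IFN-γ. This stimulus appears to drive CD161 into the cell, so conventional surface staining would score many positive responders as negative. We will use clone DX12, which still binds after treatment with Foxp3/transcription factor buffers.

Within live CD8+ T cells, the endpoint is 100 × CD161+ IFN-γ+ events / all IFN-γ+ events, reported as surface plus intracellular CD161. Evidence is limited and recovery may be partial, so we will first compare both staining orders on stimulated and unstimulated cells from a few aspirates.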